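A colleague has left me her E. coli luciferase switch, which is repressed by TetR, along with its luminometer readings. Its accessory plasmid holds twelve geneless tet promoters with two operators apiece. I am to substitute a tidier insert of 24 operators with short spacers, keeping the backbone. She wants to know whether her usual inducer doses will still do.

Both inserts have 24 operators, but I should expect the new one to sequester more TetR. Bare, spaced operators outcompete those inside promoters, even geneless promoters. That means more uninduced light, lower fold induction and a response at lower doses. The evidence is narrow and gives no conversion factor, so I will titrate both versions beside the empty backbone, including zero inducer and doses well below her usual range. If she needs the original response, I will try fewer bare operators and keep the shortest array that matches it.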